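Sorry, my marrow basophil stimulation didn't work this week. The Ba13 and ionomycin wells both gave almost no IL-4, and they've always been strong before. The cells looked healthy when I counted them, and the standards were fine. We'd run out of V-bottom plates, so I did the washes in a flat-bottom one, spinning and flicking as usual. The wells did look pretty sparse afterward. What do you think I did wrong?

You most likely flicked the cells out during the washes. A V-bottom well packs them into a pellet that survives flicking, whereas a flat well leaves a thin, loose layer that goes out with the liquid. That explains the sparse wells and why both stimuli failed together. Ionomycin bypasses surface receptors, so bad Ba13 alone wouldn't do this, and good standards make an assay failure unlikely. It's an easy thing to get caught by.

For the repeat, wash in a round-bottom plate or tubes if the V-bottoms haven't arrived. Spin at about 300 to 400 g for five minutes and check for pellets. Flick a round-bottom plate once, without a second shake, or pipette the liquid off tubes. The safest approach is to wash the cells in bulk, count after the last wash, and then plate at your usual density. Flat wells are fine for the stimulation itself. If you must wash in them, pipette slowly from the edge, leave about 50 microliters behind, and add an extra wash to compensate.

You can confirm the cause in about half an hour with spare marrow cells. Put equal numbers through your flat-bottom washes and through tube washes, then recount both. If you still have the failed plate, resuspend and count a few wells against what you put in. I wouldn't try to rescue this week's values by normalizing, because the losses will have been uneven and the signal is near background.

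If recovery is good next time but IL-4 stays low, run a supernatant saved from a successful experiment to check the assay. If that reads properly, try fresh ionomycin and medium, making sure that the stimulation medium contains calcium, has your usual IL-3, and has no EDTA carried over from the wash buffer. Check the basophil percentage by flow as well, since a healthy count doesn't tell you which cells you have. I expect changing the washes will be enough.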